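If three different proteins all leave a starved cell's export compartment late, a cell biologist will naturally assume that export has slowed. But suppose all three were held on the same kind of tether until a chemical freed them. Starvation might merely delay release, and three results would amount to one.

Geneticists meet this when blots and sequencing both endorse a gene replacement that has actually left a spare normal copy. Both read only local structure, and the other chromosome supplies normal sequence regardless. In either field, adding tests achieves little when one fault could mislead them all.

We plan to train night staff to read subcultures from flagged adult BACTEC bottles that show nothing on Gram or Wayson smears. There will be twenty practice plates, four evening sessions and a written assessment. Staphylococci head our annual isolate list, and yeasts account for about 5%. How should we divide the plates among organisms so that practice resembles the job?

Look at how these cases are selected: by failing two tests with a common dependency. Such filtering concentrates whichever class is hardest for both, and can overturn the original ranking. The sampled drop corresponds to the tether, while Gram and Wayson, like blot and sequencing, offer less independent assurance than they seem to. Follow the annual list and you will provide one yeast plate, teaching staff to expect the wrong thing.

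No analogy tells you the right number. It is a particular finding, so far from one centre, that yeasts form about half of these isolates, with Candida albicans predominating. Their cells may be too sparse or clumped to be sampled reliably.

Start with ten yeast plates, nine of them C. albicans, six of Gram-positive cocci and four of other bacteria. Then audit a year of your records, counting for every group those seen on Gram, those added by Wayson and those missed by both. Adjust the plates to match that last column.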